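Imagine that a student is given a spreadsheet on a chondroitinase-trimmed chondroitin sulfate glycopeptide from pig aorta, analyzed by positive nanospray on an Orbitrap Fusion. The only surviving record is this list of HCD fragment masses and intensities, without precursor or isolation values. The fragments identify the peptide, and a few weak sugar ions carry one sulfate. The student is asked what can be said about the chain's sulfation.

**1. What matters most in writing the answer?**

Report "at least one sulfate," and expect a count made this way to run low. Positive-mode HCD removes sulfates extensively, so the fragments can show far fewer than the chain carried. The weak sulfated ions establish that sulfate was present, but they do not give the total.

**2. When would it be a mistake to assume a large undercount in positive mode?**

It would be a mistake if the count came from the intact precursor mass. Trimmed chains of 6 to 18 sugars undergo limited loss in Fusion nanospray, and the precursor is measured before fragmentation. This spreadsheet contains only ions recorded after the collisions, so the ordinary expectation about fragile sulfates is correct.

**3. Is a test for source loss needed before reporting?**

No. Even perfect survival in the source would not restore what HCD removed, so the answer would be the same. The student should name the peptide and state that its chain carried one or more sulfates, with the total undetermined.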